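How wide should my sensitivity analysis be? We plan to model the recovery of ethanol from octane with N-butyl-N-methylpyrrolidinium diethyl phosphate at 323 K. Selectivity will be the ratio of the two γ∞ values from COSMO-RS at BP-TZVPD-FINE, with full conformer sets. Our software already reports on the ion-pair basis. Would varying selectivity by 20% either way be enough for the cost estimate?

Best answer: The usual suspect is the factor of two from treating ions separately, but your software already handles that.

What concerns me is a narrow range centred on one top-tier calculation for two unlike compounds. A more rigorous input doesn't guarantee a more accurate output, probably because the approximations downstream dominate, and the resulting bias can differ between chemical classes. Such errors don't cancel in a ratio.

With diethyl phosphates, FINE tends to get alcohols about right while putting alkanes roughly ten times too high. Your octane/ethanol selectivity could be inflated by that much, and every case in your sweep would make the separation look too easy.

Fix the centre before the width, by choosing a level for each solute family. Keep FINE for ethanol, as it is also the best bet for ketones and ethers. For octane, start with BP-SVP-AM1, the cheapest and generally the closest for hydrocarbons, though it underestimates. BP-TZVP underestimates more. Not every lab finds this, so run all three against measured alkanes and alcohols in a diethyl phosphate, and pick by the root mean square of ln(predicted/measured) in each family. Then vary selectivity at least twofold each way, and further if your comparison shows larger errors.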